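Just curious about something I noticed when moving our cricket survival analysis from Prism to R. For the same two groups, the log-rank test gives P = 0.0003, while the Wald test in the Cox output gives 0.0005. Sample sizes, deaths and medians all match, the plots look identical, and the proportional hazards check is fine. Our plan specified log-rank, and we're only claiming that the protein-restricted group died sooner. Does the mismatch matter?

No, the mismatch doesn't matter. Report the log-rank result, P = 0.0003, as your plan specified. Both tests support your conclusion that the protein-restricted crickets died sooner.

They are different approximations for testing the same null hypothesis. The log-rank test compares observed with expected deaths at each time, whereas the Wald test divides the fitted log hazard ratio by its standard error. They usually agree closely but rarely exactly, and your two P values correspond to z scores of about 3.6 and 3.5. Tied death times, which are common with daily scoring, can add a small difference too.

For a like-for-like comparison with Prism, run survdiff(Surv(time, status) ~ group, data = d), which should match apart from rounding. The Cox summary also has a line labelled "Score (logrank) test", but that can differ slightly because of how coxph handles ties.

The Cox fit is still useful for giving the size of the effect, so quote its hazard ratio and 95% confidence interval alongside the medians and the log-rank P. Set the control diet as the reference level so that a ratio above one means higher mortality under restriction. Prism's hazard ratio may differ a little as well, because its standard survival comparison uses different estimators, so just state which one you used.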